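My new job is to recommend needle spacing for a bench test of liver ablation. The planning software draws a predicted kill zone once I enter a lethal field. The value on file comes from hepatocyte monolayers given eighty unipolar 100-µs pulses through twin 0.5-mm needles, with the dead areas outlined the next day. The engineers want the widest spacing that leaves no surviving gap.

The spacing depends on that lethal field, so I need to remeasure it first. Pulses this long can sheathe a thin cathode in bubbles, shifting the field by an unknown amount. A day of detachment and repopulation can also shrink lesions. Losing a fifth of the radius adds roughly a quarter to the threshold, which would make my predicted zones too small.

I will repeat the same train in buffered medium with a 1.2-mm cathode centered 2.2 mm from a 0.5-mm anode, then apply propidium at 2–4 hours. I will measure the border radius r from the anode center, perpendicular to the electrode axis. The threshold is V × e(r), where V is my voltage and e(r) comes from a 1-V simulation of the actual well at cell height.

Evidence from other labs is mixed, so I will watch for gas, check agreement at two voltages, and stain separate wells up to 24 hours to find the largest lesion after resealing.

Then I can find the widest spacing that keeps the whole target above threshold. It stays provisional until validated in liver tissue.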